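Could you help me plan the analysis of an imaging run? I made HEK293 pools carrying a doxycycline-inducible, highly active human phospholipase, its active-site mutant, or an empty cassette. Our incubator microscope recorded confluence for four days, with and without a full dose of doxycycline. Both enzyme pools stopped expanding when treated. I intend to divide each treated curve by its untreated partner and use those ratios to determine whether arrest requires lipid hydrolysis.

Plot the untreated growth rates before dividing anything. Uninduced cassettes can leak enough active enzyme to slow cells, so your denominator may contain the answer. Full induction can let a barely active mutant arrest them too.

Repeat with independent, equally seeded pools. If only the wild type lags behind the empty cassette without doxycycline, that supports dependence on hydrolysis despite the shared arrest. If neither lags, titrate doxycycline to seek a dose separating them. This explanation is unproven in your cells, so check the mutant's abundance and activity. Overexpression alone might also cause arrest.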